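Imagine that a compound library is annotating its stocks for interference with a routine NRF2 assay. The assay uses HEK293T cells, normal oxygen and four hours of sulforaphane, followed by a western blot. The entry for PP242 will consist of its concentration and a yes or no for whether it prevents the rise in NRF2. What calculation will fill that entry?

Within its linear range, a band's intensity is proportional to NRF2 per cell times the amount loaded. Dividing by a loading control gives a normalized level, N. A stimulated sample contains baseline NRF2 plus whatever the activator adds, so induction is

I = N(with sulforaphane) − N(without sulforaphane).

With everything else held equal, the compound's effect is

D = I(PP242) − I(vehicle).

D includes every action of PP242, and trouble arises when it is assigned to mTOR. In these cells PP242 prevents induction while Torin1, rapamycin, and serum and amino acid deprivation do not, probably through another target, though possibly through fuller mTORC1 inhibition. A claim about mTOR would require comparing those treatments.

The library entry, however, names no target. D is exactly the quantity wanted, whatever produces it. Results vary from lab to lab, so measure it locally. Run the four conditions in independent repeats, confirm that vehicle cells respond, and estimate D with its uncertainty. Enter yes if PP242 reproducibly brings induction close to zero, and otherwise enter no.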